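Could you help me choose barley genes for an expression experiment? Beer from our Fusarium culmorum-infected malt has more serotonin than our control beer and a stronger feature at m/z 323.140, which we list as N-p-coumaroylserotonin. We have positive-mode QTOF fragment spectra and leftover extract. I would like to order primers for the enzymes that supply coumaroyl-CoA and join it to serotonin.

Hold the order until you have read the feature's acyl fragment, because your gene list assumes coumaroyl. In this kind of beer, expect cinnamoyl at m/z 131.05 rather than coumaroyl at 147.04, although that needs verifying in your malt. Formula and rising serotonin cannot distinguish them. Next, co-inject extract and authentic coumaroylserotonin. Two peaks with different acyl ions overturn your assignment. If yours gives 131.05, the extra oxygen belongs to the amine half, so consider genes for cinnamoyl transfer and amine oxygenation. Keep those candidates provisional, since the amine's structure remains unresolved.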